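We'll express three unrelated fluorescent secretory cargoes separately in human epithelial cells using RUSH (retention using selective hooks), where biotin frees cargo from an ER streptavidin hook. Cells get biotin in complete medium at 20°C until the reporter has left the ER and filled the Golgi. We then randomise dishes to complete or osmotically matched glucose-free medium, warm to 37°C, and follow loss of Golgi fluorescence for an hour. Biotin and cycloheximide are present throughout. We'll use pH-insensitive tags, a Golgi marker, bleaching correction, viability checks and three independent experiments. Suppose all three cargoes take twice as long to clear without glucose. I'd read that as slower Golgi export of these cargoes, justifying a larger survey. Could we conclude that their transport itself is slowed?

The measurement is the amount of fluorescent cargo remaining in the Golgi region. It falls when cargo leaves or loses fluorescence, and it is sustained by anything that adds fluorescent cargo. The issue is whether glucose withdrawal could double clearance time without slowing departure.

Continued arrival would be the most direct alternative, since delayed ER exit would keep refilling the Golgi. However, the ER is emptied before randomisation, cycloheximide prevents new synthesis, and continuous biotin prevents recapture by the hook. Both groups therefore start with equivalent Golgi loads and no substantial upstream supply.

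The signal could also change while the cargo stays put. Starvation may alter luminal pH or Golgi shape, but the tags are pH-insensitive and the marker follows the organelle. Bleaching is corrected. Late fluorophore maturation draws only on protein made before the lengthy 20°C incubation, so it should be a small contribution, shared by both groups.

Exported cargo might linger in nearby endosomes and be counted as Golgi signal. To mimic the result, though, a large share of three unrelated secretory cargoes would have to be diverted there and still coincide with the Golgi marker. Delayed departure explains that pattern much more directly.

Finally, osmolarity and viability are controlled, and both groups undergo the same warming. Reduced ATP or altered glycosylation could well contribute, but these would be causes of slower export, so they would not undermine the observation. Clearance time includes processing, sorting and carrier formation, and the result would not identify which step was delayed or show that carriers move more slowly.

A reproducible doubling would therefore support the conclusion that glucose withdrawal slows transport of these three cargoes out of the Golgi. The experiment should proceed as planned, and that result would justify the larger survey.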